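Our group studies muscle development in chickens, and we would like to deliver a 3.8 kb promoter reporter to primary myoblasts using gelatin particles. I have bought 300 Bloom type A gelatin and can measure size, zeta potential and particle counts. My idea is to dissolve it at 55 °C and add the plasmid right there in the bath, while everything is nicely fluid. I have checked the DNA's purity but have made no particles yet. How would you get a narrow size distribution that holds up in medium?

The most valuable change is to wait until the gelatin is at 37 °C before adding your reporter. Fluidity is a poor guide here. Combining them at 55 °C is likely to make the particles more than twice as big, with a much wider spread. I would work in this order.

1. Make gelatin stocks at 55 °C in purified water, around pH 6, leaving out salt. Their concentration is the mass ratio times the DNA concentration, so 60:1 with 100 µg/mL plasmid needs 6 mg/mL. Cover 20:1 through 100:1.
2. Move the stocks and your 100 µg/mL plasmid to a 37 °C bath. Check a dummy tube with a thermometer before continuing.
3. Transfer 250 µL of DNA into 250 µL of each stock, and vortex for a full minute at maximum speed.
4. Read size, polydispersity and zeta potential. You want 150–200 nm and a polydispersity index around 0.2, just to one side of zero charge. Use only a ratio you have measured, because a neutral, badly aggregated one can sit between two good ones.
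5. Return the chosen particles to 55 °C for 30 minutes, then chill them at 0 °C for 5 minutes. Complete four such cycles. After assembly, this treatment strengthens them, probably by gelling, and spares your reporter from crosslinkers that could attach to it.
6. Use nanoparticle tracking to count cycled and uncycled samples on entering medium and after four hours at 37 °C. You may keep only about a third even with cycling, but expect to lose most of the uncycled particles.

The guidance is based on porcine gelatin of about 230 Bloom, so run your screen at 23 °C too, with a 55 °C control. It is not settled that 37 °C beats room temperature. Evidence on transfection after cycling is also thin and concerns protamine-coated particles, so compare expression in your own myoblasts.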